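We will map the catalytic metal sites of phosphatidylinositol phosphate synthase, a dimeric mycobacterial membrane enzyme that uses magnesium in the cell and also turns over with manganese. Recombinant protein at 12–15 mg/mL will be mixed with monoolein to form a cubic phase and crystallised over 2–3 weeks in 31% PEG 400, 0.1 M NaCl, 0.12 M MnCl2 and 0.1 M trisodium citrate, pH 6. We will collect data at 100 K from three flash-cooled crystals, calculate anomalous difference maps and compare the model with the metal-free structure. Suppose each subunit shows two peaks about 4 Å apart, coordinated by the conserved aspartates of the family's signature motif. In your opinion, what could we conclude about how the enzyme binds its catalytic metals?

Anomalous peaks would distinguish manganese from water or sodium, and turnover with manganese makes it a reasonable substitute for magnesium. The main question is whether 0.12 M MnCl2 fills irrelevant sites. Citrate will chelate much of it, but leave roughly tens of millimolar free, enough to occupy weak surface sites. However, incidental binding would hardly place the same pair on the conserved catalytic aspartates in both subunits, at a spacing typical of two-metal enzymes. Comparison with the metal-free model would show how these side chains respond, although affinities and the exact geometry during turnover would remain unmeasured.

We could conclude that each subunit has a binuclear metal site, held by the signature aspartates, which magnesium very probably occupies in the cell.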